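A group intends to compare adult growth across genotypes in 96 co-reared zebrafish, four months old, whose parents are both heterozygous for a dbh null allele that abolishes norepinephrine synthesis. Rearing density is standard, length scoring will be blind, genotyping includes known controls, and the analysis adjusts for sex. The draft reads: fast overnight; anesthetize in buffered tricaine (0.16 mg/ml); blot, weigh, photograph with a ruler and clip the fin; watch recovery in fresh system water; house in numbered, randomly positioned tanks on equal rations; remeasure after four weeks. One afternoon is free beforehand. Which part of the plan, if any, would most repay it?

If the nulls appear to grow less over four weeks, you will want to attribute that to life without norepinephrine. Co-rearing, random tank positions, equal rations and adjustment for sex deal with the usual alternatives, while blind scoring and genotyping controls make measurement bias or miscalls unlikely. But a fish that took the first anesthetic badly and fed poorly for days afterward would also grow less.

If the genotypes instead look alike, it could be because the most affected nulls never woke up, leaving the hardier ones to be remeasured. You expect only about 24 nulls, fewer if some died young, so even a handful of losses would matter.

Both readings lead back to the tricaine. The dose is routine for ordinary adults, but norepinephrine supports arousal from anesthesia and the circulatory response to stress, and these fish also lack the epinephrine made from it. They may go deeper or recover much more slowly, especially after being held out of water for blotting, weighing, photography and clipping. That is a risk rather than a certainty, but buffering does not address it, and watching recovery only reveals it after the exposure. Since the clip is what supplies the genotype, you would not know which fish needed gentler handling.

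I would spend the afternoon piloting the anesthesia and recovery. Use known nulls and wild-type siblings if you have spares. Otherwise take about twelve siblings, preferably from outside the study, which should include around three nulls, and genotype their clips afterward. Put them through the full sequence one at a time, timing induction and the return of upright swimming, and stop to flush the gills with fresh water if breathing falters. If several confirmed nulls recover like their siblings, run the draft unchanged. If they lag or need rescue, reduce the concentration and exposure to the minimum that permits clipping with prompt recovery, and use that procedure for all 96 fish at both measurements.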